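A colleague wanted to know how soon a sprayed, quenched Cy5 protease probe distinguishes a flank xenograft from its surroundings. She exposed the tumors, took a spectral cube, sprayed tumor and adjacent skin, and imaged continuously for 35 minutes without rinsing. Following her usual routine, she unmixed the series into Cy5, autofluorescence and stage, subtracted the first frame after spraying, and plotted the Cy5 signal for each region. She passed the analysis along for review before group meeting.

The library has only one dye spectrum, although unreacted probe stayed on the animal throughout. That probe still glows, possibly with a shifted spectrum, and her fit counts most of the glow as activation. This inflates normal tissue and weakens contrast. Her subtraction removes a constant, whereas sprayed probe pools, drains and gets consumed.

She can repair this from her existing files. She should extract an intact reference from skin in the first cube after spraying, avoiding tumor, which can activate probe within a minute. The activated reference should come from tumor at its peak. After subtracting the matching pre-spray autofluorescence from both, she should refit all cubes as nonnegative sums of activated probe, intact probe, tissue and stage. Only the activated sum belongs in her plot, less its pre-spray value and divided by treated area.

I would accept the curves if the normalized probe spectra differ more than replicates do, skin falls in the intact channel, and an inhibitor reduces the tumor signal. The advantage over baseline subtraction is unmeasured, so she should present both fits. If the probe weights trade off erratically, her original analysis with an inhibitor control is safer.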